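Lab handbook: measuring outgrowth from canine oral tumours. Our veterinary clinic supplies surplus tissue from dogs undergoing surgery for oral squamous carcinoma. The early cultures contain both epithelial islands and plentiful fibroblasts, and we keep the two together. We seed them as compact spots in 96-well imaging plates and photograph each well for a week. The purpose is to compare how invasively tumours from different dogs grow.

Do not add collagen I to promote outgrowth. It prompts fibroblasts to contract the gel, which can be ruined in some five days, making an invasive tumour look small. The alternative below rests on a few human cultures, so pilot it with dog cells.

1. Grow tumour-derived fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, pass it through a 0.22 µm filter and freeze one pool at −80°C, so that every dog's cells receive the same stimulus.
2. Combine this 1:1 with complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. The mixture drives invasion in place of collagen. Low-serum DMEM will not sustain the fibroblasts, and endothelial medium alone loses them during expansion on plastic.
3. Lay down 30 µL of pure 4 mg/mL Matrigel per well and allow two hours for setting. This gives a stable base.
4. Add another 10 µL and inject 5,000 cells in 5 µL into its centre before it sets, because dispersed cells form small, slow structures. If embedding is unnecessary, seed on the surface for faster growth and more complex shapes.
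5. Renew the mixture every two to three days to replenish it. This interval is sensible but untested.
6. Follow untreated wells from every dog to the final day. Look for retraction, particularly from day five, and for fibroblasts spreading on the plate bottom, since both distort measurements.
7. Record area and perimeter²/(4π × area). The second value is one for a circle and increases with irregularity, so it captures shape separately from size.
8. Stain for E-cadherin and vimentin with antibodies that recognise the canine proteins to verify that both populations survive. Exclude double-positive cells from fibroblast counts, as they may be tumour cells in partial epithelial–mesenchymal transition.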